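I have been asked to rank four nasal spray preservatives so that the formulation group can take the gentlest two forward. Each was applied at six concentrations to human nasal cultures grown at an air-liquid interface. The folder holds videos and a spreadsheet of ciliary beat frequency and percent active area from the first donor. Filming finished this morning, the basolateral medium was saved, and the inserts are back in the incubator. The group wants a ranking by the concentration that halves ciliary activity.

Before I rank anything, I need to know which inserts are alive. Filtering on active area won't tell me, because area and frequency come from the same pixel fluctuations. Both can rebound in dead tissue, possibly through moving debris. That would flatten a harsh preservative's curve and make it look gentle.

So today I'll assay the saved medium for lactate dehydrogenase (LDH), wash the inserts, measure resistance, run resazurin and fix some for histology. Viability is 100 × (sample − blank)/(vehicle − blank), using this donor's vehicle inserts from this run.

I'll call an insert destroyed if viability is under 50% and high LDH, barrier collapse or cell loss agrees. That cutoff is unvalidated, so I'll check it against the sections and then lock it. Destroyed inserts leave both fits and get reported as cytotoxic, which counts against their preservative.

Survivors with little active area stay, since that is real impairment. Their frequencies count only with area above noise and visible beating.

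If too few concentrations remain, I'll compare highest no-effect and lowest effect concentrations. Finally, I'll see whether the ranking holds at 30% and 70% cutoffs and with everything included.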